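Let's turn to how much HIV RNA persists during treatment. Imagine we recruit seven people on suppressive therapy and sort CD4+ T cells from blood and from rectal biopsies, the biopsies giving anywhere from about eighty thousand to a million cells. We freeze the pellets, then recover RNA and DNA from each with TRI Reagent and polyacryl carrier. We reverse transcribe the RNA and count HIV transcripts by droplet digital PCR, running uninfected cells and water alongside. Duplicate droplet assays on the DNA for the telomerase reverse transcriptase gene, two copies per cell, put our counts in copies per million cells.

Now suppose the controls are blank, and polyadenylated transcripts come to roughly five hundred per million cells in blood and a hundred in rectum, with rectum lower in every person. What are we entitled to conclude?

I start with the denominator, because the RNA and the cell count come from different fractions of the extraction. DNA recovery from TRI Reagent can be incomplete and variable, and any DNA lost makes the RNA per cell look higher. If that loss is similar in both tissues, it shifts the absolute numbers and leaves the comparison alone. To create this result, RNA recovery relative to DNA would have to be about five times worse in rectum than in blood, and worse in every person. These are the same kind of sorted cells, extracted the same way with carrier. If the small rectal pellets suffer more, I would expect the awkward DNA recovery to suffer most, which would inflate the rectal value and narrow the gap. So I don't think normalisation explains it, and comparing the reference gene counts with the sorter counts would expose any gross loss.

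Next I wonder about how few molecules there are. At a hundred copies per million, eighty thousand cells contain only about eight copies, and fewer reach the well. That makes the smallest samples imprecise, perhaps by twofold or more. But the blank controls support the positives being real, the larger samples hold up to about a hundred copies, and sampling noise is unlikely to put rectum lower seven times out of seven. It limits how precisely I can state the difference, while leaving the direction convincing.

I conclude that polyadenylated HIV RNA persists at both sites during suppressive therapy, and that in these people it is roughly fivefold less abundant per CD4+ T cell in rectum than in blood. That is an average over infected and uninfected cells. To say whether it reflects fewer proviruses, less RNA per provirus or a particular transcriptional block, I would need HIV DNA and the upstream transcripts from the same samples.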